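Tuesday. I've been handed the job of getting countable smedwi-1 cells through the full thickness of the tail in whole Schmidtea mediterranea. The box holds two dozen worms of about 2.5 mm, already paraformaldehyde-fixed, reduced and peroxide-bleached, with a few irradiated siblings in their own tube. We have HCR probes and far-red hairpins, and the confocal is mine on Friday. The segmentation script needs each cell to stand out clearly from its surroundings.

My reflex is proteinase K, as in conventional FISH. But that mainly solves penetration, and I need brightness too. DEEP-Clear S1 provides both, so these worms get 30 minutes in it at 37°C despite having no pigment left. Perhaps it loosens tissue and strips lipids, though that is unproven. There is no point digesting as well.

After washing in SSCT, I'll prehybridize for half an hour and give them two hours with 10 nM probes, all at 37°C. Then I must remember to keep the wash buffer out of the incubator. Four 30-minute washes at room temperature should about treble my signal. The irradiated siblings and a probe-free tube will show whether I've sacrificed specificity.

Hairpins go on overnight at 60 nM each, followed by washing, post-fixing and quenching. I'll mount in ProLong Glass, since Scale S4 would leave me nothing to image.

The evidence is slim, and brighter doesn't guarantee correctly counted. On Friday I'll skip the flattering projections, plot intensity by depth at one laser setting, and tally the deepest planes myself against the script.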